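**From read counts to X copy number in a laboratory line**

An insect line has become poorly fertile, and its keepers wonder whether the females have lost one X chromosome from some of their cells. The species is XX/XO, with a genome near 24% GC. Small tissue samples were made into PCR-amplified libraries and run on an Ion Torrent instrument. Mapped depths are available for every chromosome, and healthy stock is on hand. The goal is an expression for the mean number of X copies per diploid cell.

Begin by measuring the X:autosome depth ratio in replicate healthy females, with identical tissue, DNA input, polymerase, cycle count, instrument and mapping filters. The algebra shows why.

Depth is proportional to copy number multiplied by recovery efficiency. Let X fragments be recovered with efficiency x and autosomal fragments with efficiency a. For c copies of X against two of each autosome,

R = cx/(2a).

Healthy females have c = 2, so their ratio is b = x/a. Substitution gives

**c = 2R/b.**

The shortcut c = 2R requires equal recovery, yet amplification can disfavour the AT-richer chromosome. A GC deficit of about two percentage points is thought to explain why XX *Strongyloides ratti* can show ratios near 0.68. Read directly, that means 1.36 copies, as though nearly two-thirds of the cells had the male complement when none does.

The effect is not seen consistently across laboratories, so test whether your own b departs from 1. True chromosome loss should also lower R/b evenly across GC bins and X scaffolds.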